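A duplicated stretch of bacterial DNA can end in the short gap between a useful gene and the fluorescent marker put there to track it. Selection favours the extra gene copies regardless, and the marker's glow stays unchanged. The clone's higher expression is then wrongly credited to a promoter mutation.

Wall-cutting enzymes can be misfiled as well. They are sought as clear bands in gels containing bacterial walls, but clearing requires material to leave. A weak enzyme may give no band, probably because a heavily crosslinked wall survives a few cuts. Both methods detect an event only when it brings a particular consequence along.

**Exercise**

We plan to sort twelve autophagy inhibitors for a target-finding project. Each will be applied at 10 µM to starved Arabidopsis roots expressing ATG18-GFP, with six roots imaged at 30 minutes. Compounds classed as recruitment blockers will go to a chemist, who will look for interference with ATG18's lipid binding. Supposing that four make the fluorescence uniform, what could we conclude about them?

**Solution**

Here too an event is being judged by a consequence that it needn't have. Recruitment matches the duplication or the cut, while a punctum matches the brighter marker or the cleared band. Protein recruited to numerous very small membranes would probably look uniform. Just as hidden duplications swell the promoter class, later-acting compounds could swell the recruitment class, and the chemist would pursue the wrong target.

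We could conclude only that the four prevent visible puncta. Early autophagy proteins can look cytosolic while remaining, or accumulating, in the membrane fraction, as happens with phenylarsine oxide. Whether these compounds behave that way must be measured.

Repeat each treatment unchanged, homogenize without detergent, clear twice at 1,600 × g, and collect membranes at 137,000 × g for 20 minutes. Compare ATG18 and ATG5 with vehicle, normalizing to the membrane marker PIP2;7. Run a separate urea gel for ATG8 lipidation. Retained proteins with reduced lipidation suggest a block after binding, while persistence of both suggests an assembly defect that spares lipidation. Send the chemist those compounds that deplete ATG18 from the pellet without lowering its total.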